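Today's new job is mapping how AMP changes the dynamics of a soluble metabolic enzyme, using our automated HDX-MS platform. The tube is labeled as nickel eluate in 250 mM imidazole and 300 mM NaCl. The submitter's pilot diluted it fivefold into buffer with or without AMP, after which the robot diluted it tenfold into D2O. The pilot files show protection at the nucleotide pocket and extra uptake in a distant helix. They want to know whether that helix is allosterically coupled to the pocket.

My first instinct is to subtract free from bound and let the shared buffer drop out. But that assumes imidazole does the same thing to both forms. If only the AMP-bound form responds, its response will look just like allostery. Serotonin transporter can behave this way with ions: imidazole boosts exchange in TM10 and the TM12/C-terminal helix in K+, while doing little in Na+. One membrane protein tells me neither the effect size nor a safe concentration for this enzyme, so I have to measure it.

1. I'll start with the carryover. Imidazole is 250/5 = 50 mM during equilibration and 250/50 = 5 mM during labeling. The eluate also contributes 60 and 6 mM NaCl.
2. I'll remove the imidazole by size exclusion into the assay buffer and check that the enzyme still binds AMP. This matters most, because it gives me the comparison they actually want.
3. To interpret the pilot, I'll prepare free and bound enzyme, each with and without imidazole. The add-back will reproduce 50 mM and then 5 mM at matched pH. Testing only the free enzyme could miss the whole effect.
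4. For each peptide and time, I'll calculate ΔD = D(bound) − D(free), where D is mean uptake. The bias is ΔD with imidazole minus ΔD without it. With independent samples, its standard error is √Σ(s²/n) over all four conditions, where s is the standard deviation of n replicates.
5. I'll judge both quantities against our own scatter, favoring changes seen at consecutive times. The usual two-state threshold of roughly 0.3–0.5 deuterons is only a guide to sensitivity.
6. I'll assign to AMP only what survives cleanup. If the helix signal goes away and comes back with imidazole, it depends on the additive. If it shrinks, both may contribute.

For now, I'll tell the submitter that the helix gains deuterium with 5 mM imidazole present and that the cause is unresolved.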